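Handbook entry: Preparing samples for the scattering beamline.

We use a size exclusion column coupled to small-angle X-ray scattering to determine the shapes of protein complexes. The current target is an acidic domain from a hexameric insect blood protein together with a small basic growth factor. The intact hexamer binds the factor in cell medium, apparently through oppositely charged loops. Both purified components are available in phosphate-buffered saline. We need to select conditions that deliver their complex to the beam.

1. Dialyze both components into 20 mM HEPES, 5 mM NaCl, pH 7.2, and use this throughout. This choice matters most. Salt weakens the attraction while the column separates the partners, so a conventional 50 mM buffer may deliver only free proteins. Even 10 mM can be too much. Abandon this approach if either component aggregates without salt.

2. Exclude stray ions. A 150 mM stock contributing 3% of the volume almost doubles the NaCl. Check substitutions with I = ½Σcz², where I is ionic strength, c is each ion's concentration and z is its charge. The HEPES adds about 7 mM, but 20 mM phosphate adds over 40 mM.

3. Combine the proteins with the smaller one in twofold molar excess to favor binding. After five minutes on ice, inspect for precipitate, which would spoil the run.

4. Before beam time, run the mixture and each component separately, and look for co-elution by SDS-PAGE. Free growth factor may remain on the resin. Accept this, but never read its absence as binding, because released factor can vanish in the same way.

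5. Recover adsorbed protein with a high-salt wash, then re-equilibrate fully so that leftover salt cannot disrupt the next sample.

6. Work upward through 5, 10, 20, 50 and 150 mM NaCl. Evidence for the suggested threshold is narrow, and your pair will have its own limit.

7. Confirm binding without a column, since low salt promotes nonspecific contacts. Begin native mass spectrometry near 5 mM ammonium acetate, as 20 mM may leave little complex, and take the stoichiometry from the masses. Use thermophoresis in running buffer with 0.05% Tween 20 to see whether neutralizing the loop charges weakens binding.

8. Report the buffer alongside the scattering model. Binding here does not establish physiological relevance, and stabilization by the hexamer's multiple contacts remains a hypothesis until tested.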